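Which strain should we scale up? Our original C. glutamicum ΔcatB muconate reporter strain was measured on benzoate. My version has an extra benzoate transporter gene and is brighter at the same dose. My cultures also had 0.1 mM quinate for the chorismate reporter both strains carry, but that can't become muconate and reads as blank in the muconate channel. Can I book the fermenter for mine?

Brightness reflects uptake, enzyme regulation and physiology, so quinate can amplify the benzoate response while doing nothing alone. Your dose is enough, so the transporter may deserve no credit.

Grow replicates of both strains with neither compound, each and both. Calculate E = (F_both − F_quinate)/(F_benzoate − F_none), where values reliably above 1 indicate enhancement. Compare strains only on identical feeds. Deleting qsuB, which diverts quinate carbon to protocatechuate, removes the effect.

This is known only from rich-medium fluorescence, so confirm muconate by HPLC before booking.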